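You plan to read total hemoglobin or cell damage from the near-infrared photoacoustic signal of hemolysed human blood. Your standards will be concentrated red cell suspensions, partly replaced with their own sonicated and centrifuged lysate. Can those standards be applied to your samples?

Check first. Such standards lose apparent hemoglobin about one for one with lysate fraction, possibly because centrifugation removes some, so real hemolysis may behave differently. Mix completely freeze-thawed suspension, discarding nothing, 30:70 with intact suspension. Confirm unchanged hemoglobin with an assay that lyses all cells. Compare three preparations with matched unlysed controls, including a 30:70 saline dilution that must clearly reduce amplitude. If the lysate also reduces it, stop reporting total hemoglobin and try unspun lysis standards, validated against free hemoglobin. Otherwise, keep your hemoglobin calibration through 30% lysis and measure damage from the supernatant.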